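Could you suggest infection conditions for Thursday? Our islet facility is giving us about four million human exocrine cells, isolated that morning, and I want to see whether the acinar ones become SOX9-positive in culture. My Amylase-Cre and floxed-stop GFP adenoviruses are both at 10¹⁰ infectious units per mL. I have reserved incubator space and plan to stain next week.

Human acinar cells rapidly silence amylase at 37°C, whereas at 4°C they keep their identity and can still be transduced by adenovirus. Chilling therefore buys delivery time without sacrificing the promoter that drives Cre.

On Thursday, add 40 µL of each stock, a multiplicity of 100, in cold serum-free medium. Refrigerate for the whole night. On Friday, wash and transfer to 37°C with 5% serum, then score GFP five days later. Expect up to roughly three green cells in ten. Evidence is limited, so infect one portion warm overnight for comparison.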